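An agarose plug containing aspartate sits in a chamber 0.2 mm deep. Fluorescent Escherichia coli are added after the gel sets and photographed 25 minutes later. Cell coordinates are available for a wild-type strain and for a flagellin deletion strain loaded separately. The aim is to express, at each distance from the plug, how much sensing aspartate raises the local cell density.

Each profile arises from where loading puts cells and how far they subsequently move. Suppose the incoming suspension leaves undisplaced liquid of width w around the gel. Crossing it takes t ≈ w²/(2D).

For an illustrative w = 50 µm, non-swimmers with D ≈ 0.2 µm²/s need nearly two hours. Swimmers, with an effective D of a few hundred µm²/s, need seconds.

Now write density divided by its distant plateau as n(x) ≈ A(x)E(x), where A describes access and E describes attraction. At 25 minutes, swimmers have A ≈ 1. Non-swimmers have E = 1, but their A climbs from nearly zero to one. The ratio between strains is therefore E/A, which diverges beside the plug.

Recovering E requires a reference with both factors near one, meaning cells that swim without responding. Use wild type with a buffer plug, and a swimming Tar receptor mutant with aspartate. At matched times, bin in 10 µm bands from the gel boundary and calculate E(x) = n_test(x)/n_swimming control(x).

The stagnant layer is an untested explanation for a gap seen in one chamber design. It predicts that inert beads will also leave an immediate gap, even without aspartate.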